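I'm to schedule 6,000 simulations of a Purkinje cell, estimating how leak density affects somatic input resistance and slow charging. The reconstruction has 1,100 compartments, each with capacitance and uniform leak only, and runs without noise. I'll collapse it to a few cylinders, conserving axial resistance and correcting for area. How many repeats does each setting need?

The obvious concern is scatter between runs, but without noise, repeats will be identical.

The collapse does pull distant membrane toward the soma. When two regions each generate spikes, moving them together can erase a firing mode, probably because one triggers the other too easily. An excitable Purkinje model loses tonic firing when shortened, and I'd have to budget time for tuning a long, thin, active coupler.

That requires spike generators, though, and this membrane has only leak and capacitance. Approximating slow, passive responses at the soma is just what the standard reduction does well. I'll collapse as planned, multiply dendritic leak and capacitance by the ratio of original to reduced area, and run each setting once.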